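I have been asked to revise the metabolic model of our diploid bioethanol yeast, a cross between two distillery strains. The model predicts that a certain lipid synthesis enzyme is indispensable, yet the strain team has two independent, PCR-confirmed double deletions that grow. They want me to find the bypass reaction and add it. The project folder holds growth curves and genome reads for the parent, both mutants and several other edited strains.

A bypass presupposes that the parent survives this deletion. Both mutants might instead be rare survivors rescued by loss of heterozygosity, which PCR and normal depth would miss. Before touching the model, I will plot alternate/total reads at parental heterozygous sites across every chromosome, in mutants and control edits. Long shifts from 0.5 to 0 or 1 confined to mutants would suggest selection. If both carry large tracts, I will hold the revision and request a shutoff test in verified heterozygous cells. If their genomes otherwise match the parent's, I will start looking for the reaction.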